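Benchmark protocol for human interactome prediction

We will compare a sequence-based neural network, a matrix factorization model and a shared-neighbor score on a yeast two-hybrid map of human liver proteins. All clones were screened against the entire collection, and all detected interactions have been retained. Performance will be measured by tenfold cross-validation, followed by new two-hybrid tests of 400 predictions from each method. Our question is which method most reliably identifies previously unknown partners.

We will first tally how many of each method's top 400 are self-pairs. These have a much higher base rate than other pairs, so selecting them can bring success in cross-validation and new assays alike, with hardly a partner discovered. The primary endpoint will be precision in a new top 400, drawn after excluding the diagonal and training pairs and scored against held-out interactions between different proteins. Laboratory tests will use these masked lists. Homodimer prediction will be a separate endpoint, and an advantage confined to it will not count as partner discovery.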